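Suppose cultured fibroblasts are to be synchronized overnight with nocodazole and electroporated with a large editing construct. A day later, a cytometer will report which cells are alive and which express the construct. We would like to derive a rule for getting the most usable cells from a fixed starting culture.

The important detail is that nocodazole comes before the pulse, whereas routine settings are usually chosen on untreated cells. In one line of mouse embryonic fibroblasts, most untreated cells tolerate 300 V in a 4 mm cuvette with clean, concentrated DNA. Most pretreated cells die when given a large plasmid that way, yet more than four-fifths survive 250 V after 15 hours of drug.

Write the usable yield at voltage V as Y(V) = n × s(V) × f(V), where n is live input, s is survival and f is the transfected fraction of survivors. Reading f alone misses the deaths. Lowering V pays whenever s rises by a larger factor than f falls. In that line, s rises greatly while f stays high, which suggests a starting point of 250/300, or about 83% of the routine voltage.

The outcome is not uniform across laboratories, so measure Y yourself. Combine detached and adherent cells from one pretreated culture, hold n and the DNA preparation constant, and apply 0.83V, V or no pulse. The last provides the reference for s. Count live transfected cells after a day, and take the reduced voltage if Y(0.83V) exceeds Y(V). Otherwise, stay at V.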